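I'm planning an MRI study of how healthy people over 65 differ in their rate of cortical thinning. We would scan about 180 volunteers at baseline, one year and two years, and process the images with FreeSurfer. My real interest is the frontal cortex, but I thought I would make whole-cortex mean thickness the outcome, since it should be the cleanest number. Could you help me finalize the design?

Keep your frontal measure and stretch follow-up to six to eight years. Change in mean thickness is about as reliable as change in a typical region, or slightly more so, so you would give up your question for little gain.

Duration matters far more. Even with FreeSurfer's longitudinal stream, which you should use, slope reliability averages roughly 0.25 over two years, 0.7 over six and 0.8 over eight, and a little less with only three scans.

Calculate it for your frontal measure from comparable cohorts. Take S as the variance of individual slopes, in percent per year, adjusted for age, sex, cohort and scanner, among people with at least four scans over more than four years. Take E as half the variance of percentage differences between separate-day rescans. With linear change and independent errors, reliability is S/(S + E/T), where T sums the squared deviations of scan years from their mean.

Your schedule gives T = 2. Move the same three visits to years 0, 4 and 8, which gives T = 32.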